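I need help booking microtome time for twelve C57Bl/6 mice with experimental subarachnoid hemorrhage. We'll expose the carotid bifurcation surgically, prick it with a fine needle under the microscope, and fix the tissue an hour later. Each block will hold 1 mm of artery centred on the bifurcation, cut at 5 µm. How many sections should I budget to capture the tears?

A short block is risky when the wound is made by something travelling unseen inside a curved vessel. In filament perforation of this strain, the tip usually appears to exit the proximal intracranial carotid, probably at its sharp bend, and sampling must therefore start at the carotid canal.

That requires an instrument to be pushed along the artery. Your needle comes from outside, and you watch it enter the bifurcation, so the block is centred on the actual wound. Keep it as planned, and budget 200 sections per mouse, or 2,400 altogether, cut serially through the bifurcation.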